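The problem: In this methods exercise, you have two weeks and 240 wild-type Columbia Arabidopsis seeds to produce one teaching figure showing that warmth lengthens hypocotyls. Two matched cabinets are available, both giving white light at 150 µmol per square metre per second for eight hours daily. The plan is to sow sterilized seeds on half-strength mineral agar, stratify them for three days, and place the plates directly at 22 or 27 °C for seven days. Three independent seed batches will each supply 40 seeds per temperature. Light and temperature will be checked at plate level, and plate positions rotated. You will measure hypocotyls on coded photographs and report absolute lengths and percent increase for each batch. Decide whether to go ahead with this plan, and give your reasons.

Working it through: I need a visible difference within fourteen days. Three days of stratification and seven of growth leave four for sowing, photographs and plotting. Three batches of 40 at two temperatures use all 240 seeds, so I get one attempt.

Could the light suppress the response? Bright light restrains elongation, and 150 µmol is moderately bright. But there are sixteen dark hours daily, and I know that Columbia responds well to warmth in short days, when PIF4 and auxin promote growth during the night. Could those nights instead stretch the controls until there is no room for an increase? Dark-grown hypocotyls reach roughly 15 to 20 mm, whereas I would guess 2 to 4 mm here at 22 °C and 5 to 8 mm at 27 °C. That leaves plenty of room.

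Moving plates straight into warmth makes me wonder about germination. However, serious heat inhibition generally needs temperatures around 30 °C or above, and stratified Columbia seeds germinate readily. A shift of several hours within about five days of elongation could neither create nor erase a doubling. The absence of added sugar doesn't trouble me either, because seed reserves and then photosynthesis at this light level should support a week's growth.

What about noise? With a standard deviation near 1 mm and even 30 measurable seedlings per group, the standard error of each difference is about 0.26 mm. My expected effect is around ten times that, so every batch should show it separately.

There is only one cabinet per temperature, which means the batches replicate seed material but not cabinets. Still, the cabinets are matched, conditions are checked at plate level, and positions are rotated. I can't see a remaining difference large enough to mimic this well-established response in a teaching figure. Coded photographs take care of my own expectations.

I am confident that the warm seedlings will be clearly longer, though less sure of the percentage. I'll go ahead with the plan unchanged.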